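How do you know which cells your experiment touched? In fruit flies, switching on a "brain" genetic driver can produce extra sleep followed by less, as though a need had been satisfied. But the driver also reaches the nerve cord, which probably causes the second phase.

In mice, a genetic tag used to count innate lymphoid cells also marks the far commoner T cells, some of which evade the usual exclusion and swell the tally. In each case, bystanders share a label and their contribution is misfiled.

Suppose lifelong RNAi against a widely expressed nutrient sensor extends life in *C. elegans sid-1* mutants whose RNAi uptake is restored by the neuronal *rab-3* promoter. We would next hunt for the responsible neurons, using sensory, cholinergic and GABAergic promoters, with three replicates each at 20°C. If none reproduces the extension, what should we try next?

Several neuron classes might act together, but the whole hunt depends on one promoter keeping its identity for a lifetime. Like the fly driver and the mouse tag, it could include bystanders. Then the original result would exaggerate the neurons' role, and further subdivision could waste months.

Here the candidate is known. Transgenes using *rab-3* can express in the intestine from about the fifth day of adulthood, and a *rab-3p::sid-1* strain responds to intestinal RNAi. The extension could come from neurons, gut or both.

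Try the gut next, using *nhx-2p::rde-1* rescue in an *rde-1* mutant, and measure intestinal reporter silencing in the original strain on days 5 and 10. A comparable extension would make leakage a plausible explanation without excluding neurons. No extension, despite confirmed knockdown, would justify resuming the neuronal search.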